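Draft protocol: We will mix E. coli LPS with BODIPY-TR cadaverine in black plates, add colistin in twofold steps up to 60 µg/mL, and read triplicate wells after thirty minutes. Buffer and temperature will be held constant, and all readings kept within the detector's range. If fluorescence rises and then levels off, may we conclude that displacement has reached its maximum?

Comments: Taking a molecule with a fatty tail to high doses invites caution, because clustering can suppress a response. A plant extract can seem gentler to cells at its highest dose, possibly because its harmful constituents precipitate.

For that to mislead here, added compound would have to dim the released probe. Singly charged, long-tailed amines can do so from about twice their minimum inhibitory concentration, probably by forming mixed micelles with LPS. Your compound, however, is colistin, which shows no such decline over this range. The ordinary reading holds.

1. Run the series as drafted.
2. Subtract the fluorescence of LPS plus probe.
3. Take the plateau as colistin's maximal displacement.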